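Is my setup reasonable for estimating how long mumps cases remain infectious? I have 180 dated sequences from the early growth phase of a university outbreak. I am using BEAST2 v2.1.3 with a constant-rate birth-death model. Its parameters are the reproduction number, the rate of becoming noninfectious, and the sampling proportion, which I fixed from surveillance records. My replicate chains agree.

Keep your analysis, and report the reciprocal of the rate of becoming noninfectious, with its credible interval.

Trouble can arise when that version's birth-death SIR model estimates population size and per-pair transmission under default priors. They can come out about fivefold high and tenfold low, respectively. Approximate Bayesian computation with a tree-shape kernel handles those better, but handles removal and sampling worse. Your model contains neither affected parameter, so you don't need it.

Reports on accuracy are mixed across labs, so check that your setup recovers a known duration from simulated data.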